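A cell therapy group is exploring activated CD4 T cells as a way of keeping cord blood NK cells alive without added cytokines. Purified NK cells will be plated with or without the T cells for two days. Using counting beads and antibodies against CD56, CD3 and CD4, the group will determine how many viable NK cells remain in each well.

**Why could counting CD56+CD3−CD4− events mislead them?**

NK cells kept with activated T cells can turn CD3-positive and CD4-dim. Living cells then leave the gate, making survival look worse.

**How should they count instead?**

They should stain the purified NK cells with CFSE before plating, then count live dye-positive singlets against the beads, confirming CD56 without excluding either T cell marker.

**Will cord blood cells be affected?**

The evidence comes from few donors and may not carry over. Measuring the share of labelled cells outside the conventional gate answers this for each cord.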